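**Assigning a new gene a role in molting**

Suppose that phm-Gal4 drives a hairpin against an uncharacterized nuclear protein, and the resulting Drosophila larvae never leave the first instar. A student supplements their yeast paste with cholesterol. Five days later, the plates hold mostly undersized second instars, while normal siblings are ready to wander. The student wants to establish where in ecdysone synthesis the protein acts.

The telling detail is that the larvae remain small second instars. Extra substrate can buy one molt even when many enzymes are depleted, so this outcome locates nothing. Feed successive intermediates alongside ecdysone and stage every larva on day 5 at 25°C. Divide each compound's gain over vehicle in third-instar fraction by the gain on ecdysone, which must itself rescue efficiently. Completed development on cholesterol implicates uptake or trafficking. A sudden rise to about one marks the last limiting step. A gradual climb suggests widespread enzyme reduction, pending confirmation from ring gland transcripts.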